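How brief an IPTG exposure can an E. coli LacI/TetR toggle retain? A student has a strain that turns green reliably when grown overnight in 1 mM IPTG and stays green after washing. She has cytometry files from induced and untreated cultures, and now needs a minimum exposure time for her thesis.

Most people would shorten the exposure at 1 mM. But cells latch only after enough opposing repressor accumulates, so time roughly equals the required amount divided by its net accumulation rate. That rate probably rises as IPTG inactivates LacI more completely. Overnight, even a slow rate suffices, so a stronger dose might reduce hours to half an hour. Test 1, 2.5, 5 and 10 mM for 15, 30 and 60 minutes, plus overnight. Check growth, wash, regrow and count green cells. Report each concentration's shortest successful pulse.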